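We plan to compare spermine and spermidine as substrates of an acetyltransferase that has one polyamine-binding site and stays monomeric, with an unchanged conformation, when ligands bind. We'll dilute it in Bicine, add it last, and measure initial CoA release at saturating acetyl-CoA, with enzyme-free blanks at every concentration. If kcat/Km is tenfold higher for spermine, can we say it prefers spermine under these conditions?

Many would worry about polyamines reacting directly with acetyl-CoA, but your matched blanks account for that.

Timing an enzyme from its first contact with substrate can mislead if that substrate also has to switch it on. SpeG, another polyamine acetyltransferase, can look much less efficient unless it is kept with polyamine and started with acetyl-CoA. The probable cause is polyamine binding at a second site, between subunits, and reorganising the protein.

That requires a regulatory site or a change of state, and your enzyme has neither. Its only site is the catalytic one, and binding alters neither its shape nor its assembly. So yes, add the enzyme last and report the ratio of specificity constants, with its uncertainty, as a preference for spermine.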